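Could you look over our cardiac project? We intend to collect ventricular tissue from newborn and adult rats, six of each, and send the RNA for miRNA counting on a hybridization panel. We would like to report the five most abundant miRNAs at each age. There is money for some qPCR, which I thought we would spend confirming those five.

Spend that money first on miRNAs that ought to be in heart, such as miR-1 and miR-133a, if they lack probes or count near background. Your five could all confirm while something more abundant goes unseen. The nCounter human v1 kit is known to miss miR-124 in one iPS line during early Neurogenin induction. That does not establish a gap in rat heart, but it justifies looking.

Keep an aliquot of each RNA. Assay the suspect miRNAs with controls omitting reverse transcriptase, plus two or more anchors that are well above background on both platforms. Scale the counts to the panel's positive controls, and verify that the platforms agree on changes with age.

Count a miRNA seen only by qPCR as present. Multiply each anchor's count by 2^(anchor Cq − target Cq), enter the mean, give the range, and rank again. This presumes near-doubling and similar assay and probe responses, so calibrate the ratios with synthetic RNA and see whether each anchor gives the same order.

Take your five from that completed table, flagging any entry estimated by qPCR.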